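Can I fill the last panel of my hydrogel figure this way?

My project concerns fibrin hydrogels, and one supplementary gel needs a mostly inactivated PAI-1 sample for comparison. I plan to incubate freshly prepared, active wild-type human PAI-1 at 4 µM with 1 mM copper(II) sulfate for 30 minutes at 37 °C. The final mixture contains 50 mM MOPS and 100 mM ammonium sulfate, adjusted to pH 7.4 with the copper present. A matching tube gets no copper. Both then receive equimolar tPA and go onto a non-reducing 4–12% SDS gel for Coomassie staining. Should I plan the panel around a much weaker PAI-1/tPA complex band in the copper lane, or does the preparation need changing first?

The tPA gel assay depends on active PAI-1 trapping the protease in a covalent complex that survives SDS, which latent PAI-1 cannot do. Wild-type PAI-1 becomes latent on its own, with a half-life of roughly one to two hours at 37 °C, and copper(II) greatly accelerates that loss of activity. Your protein is fresh and wild type, and the mixture contains no vitronectin to stabilize it. After 30 minutes, the control should retain around three quarters of its activity, enough for a clear complex band.

The main chemical question is whether the copper stays available, since at 1 mM it would largely precipitate from a simple neutral solution. Here, the ammonium sulfate supplies a few millimolar free ammonia, which helps hold copper in soluble, readily exchangeable complexes. MOPS binds it only weakly, so the buffer will not sequester it. With a 250-fold excess over protein, there is ample copper to supply the binding sites. Copper salts can also acidify a mixture, which would slow the latency transition, but you have covered that by setting the pH with copper present.

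The readout looks sound too. Mature PAI-1 has no cysteines, so copper cannot create disulfide-linked PAI-1 species on your non-reducing gel. Copper does carry over into the tPA step and might affect the protease somewhat, but capture by active PAI-1 is very fast at micromolar concentrations, so modest slowing would hardly alter the endpoint. You also need only a mostly inactivated comparison sample, without having to establish the mechanism. At these concentrations Coomassie is sensitive enough, and the complex, near 110 kDa, will separate well from both free proteins.

Yes, plan the panel around a much weaker PAI-1/tPA complex band in the copper lane, with more uncomplexed PAI-1 and tPA. I am fairly confident of that contrast, although a faint complex band may remain. Run the preparation as written.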